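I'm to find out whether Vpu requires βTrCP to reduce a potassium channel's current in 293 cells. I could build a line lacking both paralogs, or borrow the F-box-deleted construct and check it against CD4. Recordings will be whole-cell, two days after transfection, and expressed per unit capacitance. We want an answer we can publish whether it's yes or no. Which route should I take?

Cell size could confound current amplitudes, but dividing by capacitance takes care of that. The demanding part is that a no has to mean something. Competing with an enzyme leaves it in the cell, and showing that one of its jobs has stopped doesn't show that all have. If CD4 returned and the current stayed low, I might publish independence for a channel whose suppression needs βTrCP.

The deleted construct is capable of that error: it can rescue a control and leave a dependent target inhibited at all doses tested. Since the reason is unknown, I can't predict whether my channel would be affected.

I'll build the double knockout, then, and sequence every allele. I'll also restore βTrCP1 and βTrCP2 individually, both to exclude a clonal oddity and because Vpu favours βTrCP2 for CD4 and tetherin. My measure in each line will be current density without Vpu over current density with it. A requirement should push that toward one in the knockout, with recovery on the relevant add-back. I'll record the ligase-binding serine mutant in all the lines too. It should converge with wild type in the knockout, and if it doesn't, I'll examine its loss of AP-1/AP-2 binding before invoking a second ligase.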